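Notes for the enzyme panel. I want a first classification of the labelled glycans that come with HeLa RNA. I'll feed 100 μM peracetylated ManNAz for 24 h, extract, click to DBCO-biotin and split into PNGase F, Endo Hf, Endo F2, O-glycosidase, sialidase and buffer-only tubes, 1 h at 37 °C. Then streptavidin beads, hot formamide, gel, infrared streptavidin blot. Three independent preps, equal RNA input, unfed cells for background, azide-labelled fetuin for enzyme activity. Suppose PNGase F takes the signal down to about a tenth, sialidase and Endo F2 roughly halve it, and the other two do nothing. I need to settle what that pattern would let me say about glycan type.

I need to remember that these enzymes were characterised on glycoproteins with natural sugars, whereas I am following mainly tagged sialic acids on an uncertain carrier.

Could the bulky tag make cleavable glycans look resistant? PNGase F and the endoglycosidases cut at the core, several residues from the label, and a 90% loss shows that PNGase F is working well. Obstruction would also hide cleavage, so it cannot explain that loss. Sialidase acts on the tagged residue itself, so hindrance is plausible there, and its halving does not mean that only half the label is sialic acid. Clicking the fetuin before digestion would make it a matched control.

What do the negatives depend on? O-glycosidase needs unsubstituted core disaccharides, so it would leave sialylated O-glycans intact anyway. High-mannose glycans lack sialic acid and are essentially invisible here, so the Endo Hf result argues only against abundant labelled hybrids, provided the enzyme works on a suitable substrate such as RNase B. Neither gap threatens the main assignment, because PNGase F leaves only about a tenth of the signal unexplained.

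Finally, PNGase F normally recognises an amide-linked glycan on a peptide. Its activity would therefore fit co-purifying glycopeptides as well as a similar linkage on RNA. That matters for naming the carrier, but either would bear N-type glycans. I would check RNA integrity after digestion to exclude loss through stray nuclease.

I would conclude that the labelled material is predominantly sialylated N-type glycan, mostly complex, with Endo F2 sensitivity suggesting a substantial biantennary component. The resistant half could be more branched or incompletely digested, so I would not treat these fractions as a composition. That is a sound first classification of the labelled glycans accompanying HeLa RNA, leaving open minor O-glycans, unlabelled classes and covalent attachment to RNA.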